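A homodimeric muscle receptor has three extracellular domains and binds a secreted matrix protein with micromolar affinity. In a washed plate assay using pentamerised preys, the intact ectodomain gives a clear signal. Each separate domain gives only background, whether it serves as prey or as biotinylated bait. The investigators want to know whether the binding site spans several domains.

A plate signal requires both a binding site and a complex that survives washing. Splitting a dimer might compromise the latter, even after pentamerisation, although this mechanism is unproven. Background therefore cannot establish that the site is missing.

It follows that every negative domain needs a wash-free measurement first. Immobilise each domain and the ectodomain at equal molar density for surface plasmon resonance. Inject monomeric partner at concentrations C, and fit reference-subtracted plateaus to R = Rmax × C / (KD + C). Specific, saturable binding with near-intact KD locates the main site. Pursue multi-domain sites only if all fail.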